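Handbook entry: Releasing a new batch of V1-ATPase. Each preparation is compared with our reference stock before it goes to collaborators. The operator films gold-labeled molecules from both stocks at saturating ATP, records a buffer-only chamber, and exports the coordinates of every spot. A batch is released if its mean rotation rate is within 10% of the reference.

1. Retain single beads regardless of track shape. Rings can be a slow minority of rotors, skewing the comparison beyond our tolerance.
2. Obtain forward power F and backward power R from the spectrum of x + iy. Subtraction cancels nonrotational noise on average.
3. Excluding drift frequencies, accept beads with sum(F − R)/sum(F + R) ≥ 0.15. Raise this until buffer-only beads almost never qualify.
4. Measure speed as the Gaussian-fitted center of F − R while spinning, since angle counting misses turns in noisy tracks.
5. Base release on these speeds, treating both stocks identically.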